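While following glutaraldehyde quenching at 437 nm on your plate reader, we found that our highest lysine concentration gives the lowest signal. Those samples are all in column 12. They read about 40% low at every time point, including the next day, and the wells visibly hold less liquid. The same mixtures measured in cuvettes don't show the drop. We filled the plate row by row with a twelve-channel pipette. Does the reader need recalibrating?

No, the likely culprit is the twelfth channel of your pipette. Absorbance in a plate depends on liquid depth, so a well that is 40% short reads about 40% low, while a cuvette has a fixed path length. Edge evaporation would worsen with time, so it fits poorly.

I'd check in this order:

1. Draw up water with fresh, firmly seated tips and compare the levels. If channel 12 now matches, the cause was probably a loose tip or a shallow end of the reservoir.
2. If it's still low, weigh a few deliveries from that channel and a neighbor, expecting 1 mg per µL. A shortfall usually means a worn O-ring, cracked cone or leaking piston seal, so replace the part or have it serviced.
3. Repeat the plate with equal volumes, using a single-channel pipette if necessary. Scatter the lysine concentrations across columns so that position can't mimic a concentration effect.

For reassurance about the reader, read a filled plate rotated 180 degrees. The low values should follow the wells.

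If you dispensed complete mixtures, you may be able to rescue the data by scaling the blank-subtracted readings for path length. If you added reagents separately, the concentrations may be wrong too, so rerun those samples.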